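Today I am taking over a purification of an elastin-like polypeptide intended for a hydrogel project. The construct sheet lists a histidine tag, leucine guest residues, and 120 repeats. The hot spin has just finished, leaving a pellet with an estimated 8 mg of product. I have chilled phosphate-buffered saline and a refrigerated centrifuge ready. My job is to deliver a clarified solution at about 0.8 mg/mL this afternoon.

A hasty call based on the leucine and the concentration would label this pellet hard to dissolve, and I would hand over a needlessly dilute, sonicated sample. That concern belongs to short, hydrophobic chains. At around 20 repeats, especially above roughly 0.4 mg/mL, they can remain aggregated after chilling and get thrown out with the cold pellet. Even 40-repeat leucine chains can retain particles.

Mine has 120 repeats. Leucine chains of about 80–160 repeats normally redissolve on cooling at my target concentration, so the ordinary procedure fits.

I will add 10 mL of ice-cold buffer and mix gently on ice until the pellet dissolves. Then I will spin cold, keep the supernatant, and measure its concentration. I see no reason to add sonication or extra volume.

Experience with these length trends differs among labs, so I will keep the cold pellet until that routine reading confirms that I recovered about what I expected. Then the solution can go to the hydrogel project.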